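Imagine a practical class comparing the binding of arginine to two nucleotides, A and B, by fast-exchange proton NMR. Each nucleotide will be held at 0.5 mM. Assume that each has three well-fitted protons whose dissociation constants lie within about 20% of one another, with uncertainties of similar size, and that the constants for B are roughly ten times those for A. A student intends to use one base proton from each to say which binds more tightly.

**1. Could the student's choice of proton change the answer?**

No. That danger arises when protons on one molecule disagree by an amount comparable to the gap between molecules. AMP with glycine, in phosphate buffer with magnesium, is a known example, since H8 can put it first and H2 can put it last. Here each nucleotide has several well-fitted protons, and their spread is very small beside a tenfold gap. Every proton on A indicates tighter binding than every proton on B, so one from each will do.

**2. How should the student obtain the two constants?**

She should select a sharp, resolved, nonexchanging base proton on each nucleotide and measure its referenced shift at every arginine concentration, L. Matched replicate samples containing no arginine give the measurement noise.

She then fits δ = δ₀ + Δδmax·f, where δ₀ is the free nucleotide's shift, Δδmax is the change on complete binding and f is the fraction bound. If Kd is far above 0.5 mM, she can use f = L/(Kd + L). Otherwise, with N as the total nucleotide concentration, she needs the quadratic expression:

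f = [(N + L + Kd) − √((N + L + Kd)² − 4NL)]/(2N)

For a confidence interval, she can resample the residuals, add them to the fitted curve and refit many times. The central 95% of the resulting constants gives the interval.

**3. What should her report conclude?**

The smaller Kd means tighter binding, provided that the difference exceeds its uncertainty. A factor of ten comfortably meets that requirement when errors are around 20%. Fitting all the protons together would leave the order unchanged, so this question does not require it. She should give both constants with their intervals, identify the protons used, and state that A binds arginine about ten times more tightly than B.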